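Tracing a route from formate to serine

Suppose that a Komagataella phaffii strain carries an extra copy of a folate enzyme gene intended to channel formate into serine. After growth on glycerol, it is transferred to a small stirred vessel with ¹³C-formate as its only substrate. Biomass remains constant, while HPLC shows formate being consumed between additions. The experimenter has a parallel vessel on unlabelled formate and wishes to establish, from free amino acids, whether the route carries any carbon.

The most consequential choice is when to harvest. A long incubation seems suited to a weak pathway, but a free amino acid pool reflects its recent supply. Formate oxidation provides a single NADH, while assimilation demands both ATP and reductant. The likely outcome is gradual starvation, during which existing biomass feeds unlabelled carbon into the pools. By the third day, enrichment can be falling in nearly everything except methionine, even with regular additions.

Take the main sample at about 24 hours. At each addition, calculate specific consumption as the concentration used since the last feed divided by the product of elapsed time and cell density. A marked drop is the cue to sample ahead of schedule.

For serine and methionine, divide the corrected M+0 area by the sum of all corrected isotopologue areas, and subtract this fraction from the control value. The difference must exceed measurement error and replicate variation.

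The 24-hour guideline has a narrow evidence base, so bracket it with samples at 2 and 72 hours. The decline need not occur in protein-bound amino acids or when another energy source is present.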